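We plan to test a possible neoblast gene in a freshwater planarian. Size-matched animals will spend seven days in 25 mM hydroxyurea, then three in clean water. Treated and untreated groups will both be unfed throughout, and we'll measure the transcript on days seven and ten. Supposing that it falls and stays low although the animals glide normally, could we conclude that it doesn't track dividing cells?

Starvation is the first objection most people would raise, but your controls fast equally long.

My concern is that your inference needs a cell population to bounce back from a week of heavy dosing. Such exposure can kill or disable cells, and their silence is then mistaken for a fact about the process being studied. Barium chloride injected to injure mouse muscle, for instance, also kills muscle stem cells, and large volumes make their activation look slower than it is.

Your neoblasts could be similarly depleted while the nerves and cilia keep the animal gliding. A faithful neoblast transcript would then stay low, and you would reject it for behaving correctly. I can only suspect this in your species, but you could not draw that conclusion without checking.

In juvenile liver fluke, seven days at 25 mM cannot be considered reversible. Three days after washout, body growth has restarted but EdU-positive nuclei are still scarce, possibly because cells have died. Neoblast transcripts should therefore remain depressed. Count mitotic cells and measure an established neoblast marker on both days, relative to your untreated animals. If all stay low together, keep the gene and check co-localisation in situ. Require a rebound only after finding a regimen that lets division recover.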